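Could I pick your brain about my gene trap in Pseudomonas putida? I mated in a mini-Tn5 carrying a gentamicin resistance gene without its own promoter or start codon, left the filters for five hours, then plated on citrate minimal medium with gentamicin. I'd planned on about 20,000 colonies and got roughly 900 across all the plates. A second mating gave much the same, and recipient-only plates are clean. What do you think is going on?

Most likely nothing is wrong, and your trap is being as selective as it should be. Without a promoter or start codon, resistance requires insertion within a gene, in the right orientation and frame, which is about one event in seven. That gene must also tolerate the insertion, be expressed on citrate and give an active cytoplasmic fusion. Even in expressed, dispensable genes, survivors can cluster at the extreme ends, cutting yield severalfold, though this varies between systems and may not apply to yours. If 20,000 was based on an ordinary mini-Tn5, 900 is about what I'd expect.

To check, run a parallel mating with a constitutively marked mini-Tn5 and compare colonies per recipient. If that gives tens of times more, the trap explains the gap. If both are poor, use fresh, washed log-phase donors and mate overnight at 30°C, accepting more siblings. Plate some at half your gentamicin concentration too, with recipient-only controls, since weak fusions may be dying, and count again after three days.

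Before scaling up, map 10 to 20 colonies by arbitrary PCR and check for loss of the backbone marker. In-frame insertions in varied genes mean the system works. If they crowd at gene ends, sequence your pool alongside the constitutive control to check for bias, which gentler selection may not remove.

Then pool what you have and add about 20 matings' worth, using separate filters to keep insertions independent. You may need fewer, because new genes will taper off as you saturate those expressed on citrate. If you really want genome-wide knockouts, switch to a marker with its own promoter.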